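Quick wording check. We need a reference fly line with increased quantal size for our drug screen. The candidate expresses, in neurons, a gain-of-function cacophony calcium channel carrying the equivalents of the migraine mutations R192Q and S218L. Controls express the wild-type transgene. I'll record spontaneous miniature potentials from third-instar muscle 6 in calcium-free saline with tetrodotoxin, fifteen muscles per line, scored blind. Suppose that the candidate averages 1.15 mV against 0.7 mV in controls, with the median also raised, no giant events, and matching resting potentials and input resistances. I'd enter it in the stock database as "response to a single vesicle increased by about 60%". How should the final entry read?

The ratio of 1.15 to 0.7 mV is 1.64, so the arithmetic is fair. Matching resting potentials and input resistances make driving force and passive muscle properties unlikely explanations, while blind scoring and the wild-type transgene cover observer bias and simple overexpression. Losing small events in the noise would, if anything, inflate the control mean more and shrink the difference.

The harder issue is whether each event represents one vesicle. Tetrodotoxin removes action potentials, and omitting calcium cuts the external supply from millimolar to probably micromolar levels. Together they make release triggered by influx through the mutant channel an unlikely explanation during recording. They do not, however, remove calcium held in the endoplasmic reticulum, typically at hundreds of micromolar against about 0.1 micromolar in the cytosol. These terminals have developed with an overactive channel, and altered store release could synchronise fusion without any acute influx.

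The distribution does not exclude this. A raised median and no giants rule out a few huge events dragging up the mean, but a mixture of 0.7 mV singles and 1.4 mV doubles averages 1.15 mV when about two-thirds are doubles. That would also raise the median, and with normal amplitude scatter it need not show separate peaks. Chance overlap at a few events per second is far too rare to do this, so it would require coordinated release.

Larger vesicles or greater receptor sensitivity remain plausible, but either would be an indirect consequence of this presynaptic mutation, and neither has been measured. The distinction matters in a reference stock, because a drug that merely desynchronised release would appear to reduce quantal size.

Enter: "Mean spontaneous miniature potential amplitude increased by about 60% (1.15 versus 0.70 mV in wild-type transgene controls; third-instar muscle 6, calcium-free saline with tetrodotoxin, fifteen muscles per line). Single-vesicle response not established; multivesicular release not excluded." I would be confident in the amplitude difference, but am unsure enough of its origin that I would not list this as a validated quantal-size reference.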